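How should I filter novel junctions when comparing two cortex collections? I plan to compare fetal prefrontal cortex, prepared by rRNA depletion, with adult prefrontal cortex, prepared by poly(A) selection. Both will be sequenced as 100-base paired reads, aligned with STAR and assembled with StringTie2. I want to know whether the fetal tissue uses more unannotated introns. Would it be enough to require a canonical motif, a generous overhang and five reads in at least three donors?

Motif, overhang and read-support cutoffs are the standard filters, but they let through false introns that STAR reports between nearby similar repeats. These can be canonical, turn up in donor after donor, and even appear in the annotation.

Your design makes this serious. Suspect junctions make up about 7% of spliced alignments in rRNA-depleted cortex, five to eight times their share in poly(A) libraries. Your fetal group could look richer in novel splicing through preparation alone.

Run EASTR on each BAM before StringTie2. It compares the 100-base windows around a junction's two splice sites, counts how often the similar sequence occurs in the genome, and drops alignments at suspect junctions. Expect around 5–20% fewer unannotated introns, usually with slightly more reference transcripts. Retuning STAR won't match that.

Keep your cutoffs for the junctions that pass, and save the flagged list, as some entries could be real. Report the flagged fraction for each collection, then recount distinct junctions. Since age and preparation coincide in your design, attribute any remaining excess to age only if it holds in libraries prepared the same way.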